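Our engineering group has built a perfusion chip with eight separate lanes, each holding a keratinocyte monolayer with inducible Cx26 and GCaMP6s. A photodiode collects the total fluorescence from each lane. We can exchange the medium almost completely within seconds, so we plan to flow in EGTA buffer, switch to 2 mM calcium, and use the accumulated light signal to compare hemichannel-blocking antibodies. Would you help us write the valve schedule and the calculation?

The light reaching your photodiode reports everything the cells do with calcium after the switch. Influx probably causes the narrow spike in the first 20 seconds. Most of the accumulated signal comes later, from a wide wave that peaks around minutes two to three and may involve intracellular amplification.

This makes your first reservoir the key design choice. EGTA favors open hemichannels, but keratinocytes can lose the wave after sitting in as much as 20 µM Ca2+. Stripping calcium efficiently could leave you with a small spike and poor discrimination between antibodies. Fill that reservoir with chelator-free buffer containing 60 µM Ca2+.

Induce the cells for about 24 hours and use each confluent lane once, on this schedule.

1. Equilibrate in the starting buffer for 15 minutes at room temperature, keeping flow gentle and equal across lanes.
2. Sample at 1 Hz for 20 seconds and call the mean F0.
3. Switch to 2 mM Ca2+ for 600 seconds. The cells must receive more than roughly 0.5 mM to generate the wave.
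4. Deliver about 0.4 µM ionomycin and call its peak Fi. It should clearly surpass both earlier peaks, or the signal may have been saturated.
5. Sum (F − F0) / (Fi − F0) over step 3 and multiply by the one-second interval.

The starting concentration rests on narrow evidence, so commission the chip with four levels, such as 20, 40, 60 and 100 µM. Pair an unblocked lane with a 100 µM flufenamic acid lane at each level, repeat on fresh chips, and select the level with both phases and the best separation.

Carry those controls and uninduced cells into the antibody runs. Whenever an unblocked control loses its wave, inspect both reservoirs first. Read the result as a possibly nonlinear activity index, and verify below-baseline traces with dye uptake.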